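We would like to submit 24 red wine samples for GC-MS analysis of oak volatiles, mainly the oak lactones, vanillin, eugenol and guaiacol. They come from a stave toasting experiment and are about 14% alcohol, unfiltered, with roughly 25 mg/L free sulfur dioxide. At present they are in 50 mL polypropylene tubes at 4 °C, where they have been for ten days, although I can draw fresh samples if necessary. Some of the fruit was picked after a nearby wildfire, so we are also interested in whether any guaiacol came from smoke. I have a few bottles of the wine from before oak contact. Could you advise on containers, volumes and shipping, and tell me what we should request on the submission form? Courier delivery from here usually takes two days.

Please draw fresh samples into glass. Polypropylene can absorb aroma compounds and admits oxygen, so ten days may have lowered some results by an unknown amount. Keep the tubes as a backup only.

- Fill two 40 to 60 mL amber glass vials per sample, leaving minimal headspace, and close with PTFE-lined caps. This is usually ample, but confirm the volume with the lab, particularly for smoke testing.
- Sample every vessel the same way, avoiding the lees. Don't filter or add more sulfur dioxide.
- Ship early in the week in an insulated box with cold packs, with each vial padded and bagged. Two days is fine. Don't freeze full vials, and check the courier's alcohol rules.
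- Include two unopened bottles of the pre-oak wine, covering each fruit lot if possible.

On the form, request:

- Quantitative cis- and trans-oak lactone, reported separately, plus vanillin, eugenol, guaiacol and 4-methylguaiacol, ideally using isotope-labeled internal standards. Furfural and 5-methylfurfural are useful additions for comparing toasts.
- The same panel on the pre-oak wine as your baseline.
- A smoke panel on the pre-oak wine, covering free guaiacol, 4-methylguaiacol, cresols, syringol and 4-methylsyringol, plus their glycosides by LC-MS/MS or bound forms after hydrolysis.
- Reporting limits, measurement uncertainty and a single randomized batch.

Also state the variety, alcohol, sulfur dioxide, unfiltered condition, oak contact time and possible smoke exposure.

The pre-oak bottles are your most valuable samples, because free guaiacol in an oaked wine cannot distinguish toast from smoke. Elevated glycosides point to smoke, as oak contributes essentially the free forms. Grapes have a natural background, especially Syrah, so ask for comparison with unexposed wine of the same variety. Glycosides can also release guaiacol slowly, so the increase after oak contact may not all come from the staves.

If the fruit lots were kept separate, mark which samples came from post-fire fruit and add glycosides on a few from each lot.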